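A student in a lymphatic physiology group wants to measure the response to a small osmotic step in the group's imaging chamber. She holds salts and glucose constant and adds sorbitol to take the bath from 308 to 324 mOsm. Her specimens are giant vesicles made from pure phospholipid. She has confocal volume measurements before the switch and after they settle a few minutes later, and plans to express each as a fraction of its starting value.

Write a reading as Y = A × g(C) × h(S), where A is the specimen's own scale, g is its response to osmolarity C, and h is any separate action of sorbitol at concentration S. Dividing by baseline gives

Y₁/Y₀ = [g(C₁)/g(C₀)] × [h(S₁)/h(S₀)].

The scale cancels, but the sorbitol term survives. That matters for contracting rat diaphragm lymphatics, which lose roughly a fifth to a half of their frequency when sorbitol replaces glucose at constant osmolarity. There, one checks glucose against about 5 mM, equilibrates in non-suppressive glucose-only solution, and uses validated mannitol solutions for about 20 minutes at most.

These specimens, however, are pure lipid. They have no pacemaker, channels or metabolism to disturb, and sorbitol barely crosses their membranes in minutes. Thus h is effectively 1, and the ratio isolates the osmotic response.

Because the amount of trapped solute is fixed, C₀V₀ = C₁V₁, giving V₁/V₀ = 308/324, or about 0.95. She should keep the sorbitol, normalize as planned and compare her measurements with that predicted 5% shrinkage.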